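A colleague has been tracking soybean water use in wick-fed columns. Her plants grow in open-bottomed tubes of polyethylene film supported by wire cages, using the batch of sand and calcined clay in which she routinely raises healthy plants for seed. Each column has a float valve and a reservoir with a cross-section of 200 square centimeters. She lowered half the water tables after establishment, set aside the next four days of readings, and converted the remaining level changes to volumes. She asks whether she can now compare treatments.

Yes, her approach is appropriate. The container becomes a concern when wick-watered soybean grows in sand and calcined clay directly against PVC. Plants can then be stunted and shallow-rooted, which undermines even the controls, although the evidence is slim and the cause unresolved. Her mix is enclosed in polyethylene film, with no bare PVC wall around the roots, so there is nothing to correct. A clay of unknown quality would need testing to maturity, but her batch already supports healthy plants through seed production.

She can finish the analysis in the ordinary way.

1. She should confirm from her records that the water tables held their set heights and that moisture profiles were steady during the retained intervals.

2. She should keep the four days after lowering excluded. The mix is draining toward a new profile during that time, so reservoir changes do not track uptake. Using the same dates for the controls keeps the weather comparable.

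3. For each interval, she should multiply the fall in level by the reservoir area. With 200 square centimeters, each centimeter represents 200 milliliters. Any refill starts a new interval.

4. She should sum the volumes for each column and divide by the number of retained days to obtain daily use.

5. After cutting the shoots, she should keep reading the reservoirs briefly. Negligible loss confirms that leaks and surface evaporation contributed little.

6. She should look at rooting depth in a few controls as part of the normal harvest.

7. She can then compare treatment means, treating each independently supplied column as a replicate and reporting the uncertainty. The proportional reduction is 1 − (mean use with a lowered table / mean control use).

There is no reason to rebuild the columns or delay the analysis for further tests of her materials.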